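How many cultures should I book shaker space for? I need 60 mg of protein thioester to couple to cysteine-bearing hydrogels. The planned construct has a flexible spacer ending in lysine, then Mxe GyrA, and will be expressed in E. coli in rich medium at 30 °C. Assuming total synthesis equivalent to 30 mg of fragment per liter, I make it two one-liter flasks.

Your arithmetic treats everything made as still usable at collection. An intermediate that is primed to react can decay while it accumulates, so schedules based on total production run short.

Here water can cut the fusion inside the cells. Lys, Arg and Gln junctions often lose 40–50% at this temperature, so two liters might supply only 30–36 mg, before any purification losses.

End the spacer in glycine instead. The tables frown on it, but it can reduce that loss to under about 10% while giving good recovery. It doesn't work equally well in everyone's hands, so book a pilot first: six hours at 25 °C, a thiol-free gel to look for free intein, then at least 12 hours on chitin at room temperature with 200 mM MESNA in strongly buffered HEPES, pH 7.4. Divide 60 mg by the recovered thioester per liter, and round up.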